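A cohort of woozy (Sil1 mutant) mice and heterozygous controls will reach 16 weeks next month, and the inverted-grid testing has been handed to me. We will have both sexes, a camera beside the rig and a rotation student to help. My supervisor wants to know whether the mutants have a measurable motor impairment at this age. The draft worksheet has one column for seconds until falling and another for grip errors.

That worksheet needs changing before the student sees it. Both genotypes hang for most of two minutes at this age, so the first column will miss the impairment. The second could reverse it, because healthy mice take their hindpaws off the grid roughly twenty times as often as woozy mice. The mutants mostly stay attached and stop about three times per trial, while controls hardly stop at all.

First, I'll film every trial with a 120 s limit and rename the files so that the student scores without knowing genotype.

Second, hindlimb releases get their own column, defined as the hindpaws coming off while the forepaws keep hold. This is the change that protects the ranking. Missed grasps and grip loss leading directly to a fall will each be tallied elsewhere, and no release gets added to them.

Third, the student will log the number of immobile episodes and their total duration. A typical pause lasts slightly less than 3 s, so requiring 3 s could throw many away. We'll start with 1 s and look at pause lengths in coded pilot clips before settling the minimum.

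Fourth, we'll note latency and how many mice last the full trial, without taking a full hang as proof of normal function. If hang times differ, I'll express counts and immobile time per second spent hanging.

Immobile time distinguishes the genotypes in males and in females, but the release difference is established only for the sexes together, so I'll pool them for that comparison. Controls probably release more because they move better, though they may also explore more. I won't attribute any deficit specifically to ataxia, since cerebellar damage, early muscle disease or both could produce it.

My supervisor will get three separate results, with greater immobility read as worse function and more releases as a likely sign of better function.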